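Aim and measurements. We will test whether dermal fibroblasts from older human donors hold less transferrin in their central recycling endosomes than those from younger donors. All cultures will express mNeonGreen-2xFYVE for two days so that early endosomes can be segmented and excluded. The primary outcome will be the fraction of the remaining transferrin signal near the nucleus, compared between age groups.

The segmentation marker binds PI3P and abolishes this compartment in Balb 3T3 cells, so human fibroblasts may be vulnerable too. It may deny other proteins access to PI3P, or reshape the membranes it coats. Neither normal transferrin release nor dimness excludes the loss. We will therefore score central Rab11a and transferrin confocally after 45 minutes of loading, in a few dozen cells spanning all brightnesses, against untransfected, tag-only and double C215S controls. Excess loss will prompt reimaging at lower or shorter expression. If it persists, we will compare donors using probe-free, EEA1-stained cells.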